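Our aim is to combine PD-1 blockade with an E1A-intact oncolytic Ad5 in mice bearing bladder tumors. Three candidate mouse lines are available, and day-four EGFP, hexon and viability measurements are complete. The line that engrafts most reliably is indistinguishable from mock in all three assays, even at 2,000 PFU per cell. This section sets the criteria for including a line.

Inclusion will depend on new E1A expression, because a stalled infection can leave cells dark and viable while MHC I and CD80 rise and tumors remain treatable. All candidates will undergo E1A Western blotting one and two days after receiving 0, 10, 100 or 1,000 PFU per cell. Signal exceeding mock and an immediately washed carryover sample qualifies a line. We will remove only those negative at the maximum dose while a permissive human line is positive. Since support comes from one line and virus pairing, we will verify marker induction, without EGFP gating, and efficacy in immunocompetent animals.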